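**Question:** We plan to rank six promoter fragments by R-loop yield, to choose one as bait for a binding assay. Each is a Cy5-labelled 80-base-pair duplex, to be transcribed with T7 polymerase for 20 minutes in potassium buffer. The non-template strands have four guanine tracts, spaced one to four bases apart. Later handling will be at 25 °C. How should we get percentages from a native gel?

**Best answer:** You want one total from molecules that may fold differently. Any test that responds better to one form will report the others as missing. On blots of the enzyme PTEN, one oxidized form largely escapes a common antibody, probably because its binding site is hidden, so oxidation reads low.

Your tempting test is to count whatever RNase H removes. But your displaced strands can form G-quadruplexes, and such R-loops can partly survive mild digestion, especially with short loops, probably because those folds are more stable. You could discard your best bait. Labs disagree about this resistance, so check yours with digestion time courses at 25 and 37 °C.

Take the percentage from an undigested lane instead. Expect two shifted bands, add them, and divide by total lane DNA signal, exciting Cy5 directly. Both should vanish when 1 mM ITP plus 4 mM GMP replaces GTP, whereas 7-deaza-GTP plus GMP should remove only the slower. Make a quadruplex-only marker by cooling the DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200, and confirm that both bands run well above it.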